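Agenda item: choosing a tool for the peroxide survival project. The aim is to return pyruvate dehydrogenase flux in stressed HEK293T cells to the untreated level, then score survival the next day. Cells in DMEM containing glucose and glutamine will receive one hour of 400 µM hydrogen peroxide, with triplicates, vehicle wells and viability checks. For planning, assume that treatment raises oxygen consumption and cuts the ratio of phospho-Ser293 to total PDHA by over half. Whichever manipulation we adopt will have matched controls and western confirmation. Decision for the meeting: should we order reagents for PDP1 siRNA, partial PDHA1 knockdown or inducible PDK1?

All three candidate tools lower pyruvate dehydrogenase activity, so each presumes that peroxide raises flux through the enzyme. Reduced Ser293 phosphorylation and increased oxygen consumption fit that picture, but treated and untreated cells differ in other ways that affect both readings.

Peroxide at 400 µM can inhibit GAPDH and divert glucose into the pentose phosphate pathway, restricting pyruvate supply. It can also deplete NAD through PARP activation and oxidize the complex's lipoyl groups. Meanwhile, rising ADP or oxidative inhibition of the kinases could reduce phosphorylation. The enzyme could thus be less phosphorylated while carrying unchanged or lower flux. Oxygen consumption does not settle the matter, because the medium supplies glutamine as an alternative fuel, and proton leak can increase respiration.

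Normalizing to total PDHA accounts for changes in abundance, vehicle wells cover handling, and viability checks would expose gross cell loss. None of these measures carbon passing through the enzyme. Western confirmation of a manipulation has the same limitation. If flux were already low, a successful knockdown would push it further from normal, and the survival result would be misread as the effect of restoring it.

The tools also differ under stress. PDP1 depletion relies on kinase activity to maintain phosphorylation, and induced PDK1 must itself remain active in peroxide. Partial PDHA1 knockdown limits capacity without either dependence, although it lowers capacity before treatment too and would need adjusting against measured flux.

The meeting should hold the order for one tracing experiment. Give treated and vehicle cells short pulses of uniformly labeled carbon-13 glucose during the exposure hour, and estimate flux from the formation of M+2 acetyl-CoA and citrate, allowing for pyruvate enrichment and pool sizes. If flux rises, order the partial PDHA1 knockdown and titrate it to the untreated rate with that assay. If flux is unchanged or falls, order none of the three, because there is no excess to remove.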